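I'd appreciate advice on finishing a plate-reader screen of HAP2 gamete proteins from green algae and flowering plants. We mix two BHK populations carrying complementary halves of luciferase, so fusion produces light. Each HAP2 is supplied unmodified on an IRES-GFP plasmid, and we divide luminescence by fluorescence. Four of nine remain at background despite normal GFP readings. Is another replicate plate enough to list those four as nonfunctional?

Another plate would repeat any error caused by the vector. Weak fusogens can fail to fuse cells when followed by IRES-GFP, and luciferase cannot report fusion that never happened. Dividing by GFP won't correct this, because GFP doesn't measure HAP2 protein.

Rebuild the panel as untagged, single-ORF plasmids before trying any epitope tags. Read both formats on one plate with empty vector and a known fusogen, checking transfection in separate GFP wells. Let the single-ORF results determine your list. This risk is unmeasured for HAP2, and the paired wells will show whether it applies.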